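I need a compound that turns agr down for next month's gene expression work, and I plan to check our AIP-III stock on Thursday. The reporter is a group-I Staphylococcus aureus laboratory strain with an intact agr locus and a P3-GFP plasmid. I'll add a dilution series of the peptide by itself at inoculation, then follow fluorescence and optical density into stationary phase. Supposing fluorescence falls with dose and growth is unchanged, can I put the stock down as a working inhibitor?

When does adding a peptide by itself give the wrong label? The case I remember is Bacillus subtilis receivers, which carry staphylococcal group-I AgrC and AgrA but make no autoinducing peptide. Some native inhibitors activate those cells, and AIP-III at 10 µM is one of them. Most inhibitors don't, but with no cognate signal to block they can simply look inactive. With receivers I would measure the activation window, test alone and against cognate AIP, and confirm in the native species.

My reporter, though, is S. aureus itself, with agr intact. It makes AIP-I as it grows, so whatever I add is already competing with the cognate signal at a receptor in its own membrane. This is the assay I would use for confirmation anyway.

The activation in receivers might reflect the foreign membrane, or it might be weak partial agonism that is hidden in cells making AIP. Neither possibility changes my answer. I want to know whether this stock turns agr down in AIP-producing S. aureus, and I am measuring exactly that.

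So Thursday's procedure is the ordinary one. I'll dilute a single starter culture into fresh medium and dispense replicate wells. I'll add the peptide series with the same amount of solvent throughout, keeping vehicle wells and medium blanks. I'll read fluorescence and density until the vehicle wells have clearly switched on. Then I'll subtract the blanks, divide fluorescence by density, and express each dose as a fraction of vehicle at the same time point. Last, I'll overlay the growth curves to make sure the dimmer wells grew normally.

If the signal falls with dose and the growth curves match, I'll label the stock as a working inhibitor and use the lowest dose that gives full suppression.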